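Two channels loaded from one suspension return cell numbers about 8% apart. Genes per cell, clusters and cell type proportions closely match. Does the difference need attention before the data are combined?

No, go ahead and combine them. An 8% difference in recovery is ordinary for two channels from one suspension, since pipetting, settling, capture efficiency and cell calling all vary a little. Matching genes per cell, clusters and proportions are good evidence that both sampled the same population.

Keep a channel label in the metadata and make the barcodes unique when merging, because the same barcode can occur in both. Run doublet detection and any ambient RNA correction separately for each channel, then concatenate the counts and normalise together. You don't need to downsample cells or apply batch correction.

For later statistics, treat the two channels as one biological sample, summing their counts if you use pseudobulk.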